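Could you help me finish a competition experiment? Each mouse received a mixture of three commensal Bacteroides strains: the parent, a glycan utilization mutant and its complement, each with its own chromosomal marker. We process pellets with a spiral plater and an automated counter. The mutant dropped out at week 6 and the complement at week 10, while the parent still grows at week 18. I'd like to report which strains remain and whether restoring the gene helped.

Plate gut contents before declaring either strain lost. Automated fecal counts still measure only shedding. Strains missing from pellets for two or three months can survive internally, sometimes at 10 to 100 times the fecal detection limit, and your complement might match the parent there.

Collect final pellets, then necropsy every mouse. Keep proximal small intestinal, ileal, cecal and colonic contents separate. Weigh, homogenize, dilute and plate each on all three selective media. Judge carriage and rescue from CFU/g within each segment, pairing strains by mouse and stating detection limits. Report shedding duration separately.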